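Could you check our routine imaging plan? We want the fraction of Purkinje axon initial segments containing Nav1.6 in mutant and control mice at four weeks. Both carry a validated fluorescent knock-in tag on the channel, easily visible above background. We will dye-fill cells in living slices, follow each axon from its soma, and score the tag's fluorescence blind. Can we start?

Scoring structures as positive or negative calls for care when a probe must bind, because a buried target looks absent. On blots, for instance, proteins that stay assembled can hide their modifications from antibodies. Paraformaldehyde probably conceals Nav1.6 as well, and an apparent mutant deficit can go away with glyoxal and a better antibody. Such findings need restaining, with Kv1.2-positive pinceaux as landmarks.

That error requires an antibody whose site can be blocked. Your channel supplies its own light, and nothing is fixed.

So start as planned. The dye identifies each Purkinje axon, and you can calculate each animal's tag-positive fraction directly, with no glyoxal cohort.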